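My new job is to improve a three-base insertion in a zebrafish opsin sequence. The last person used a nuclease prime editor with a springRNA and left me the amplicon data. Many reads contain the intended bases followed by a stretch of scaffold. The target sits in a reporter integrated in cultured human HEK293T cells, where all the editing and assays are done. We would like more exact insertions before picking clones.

Most people would first put an abasic spacer between the scaffold and the template, and that makes sense here. I would hesitate if I were injecting zebrafish embryos, where the spacer reduces scaffold copying without detectably increasing exact insertions, and a homology arm is the way to get more. But only my target sequence comes from a fish. The repair happens in cultured human cells, where the spacer does help. I'll order the modified springRNA, transfect it alongside the original, compare exact reads as a fraction of all reads, and pick clones as usual.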